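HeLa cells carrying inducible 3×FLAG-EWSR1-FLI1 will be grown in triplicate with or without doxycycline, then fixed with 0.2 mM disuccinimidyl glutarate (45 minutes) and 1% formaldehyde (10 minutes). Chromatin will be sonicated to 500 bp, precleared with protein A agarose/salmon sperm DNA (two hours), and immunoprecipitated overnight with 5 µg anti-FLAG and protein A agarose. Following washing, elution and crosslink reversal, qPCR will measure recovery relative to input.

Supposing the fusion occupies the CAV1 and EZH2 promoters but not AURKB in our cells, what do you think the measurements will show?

The qPCR counts any promoter DNA surviving the washes, whether or not the fusion brought it down. Open promoters can stick nonspecifically after double crosslinking, but uninduced cells share that background. Without occupancy, I would see similar low recovery in both conditions, and induction is unlikely to raise stickiness severalfold at only two promoters.

Could real binding be hidden? Both fixatives react with lysines, which FLAG contains, but this glutarate concentration is mild and triple FLAG generally remains usable after fixation. Capture also depends on the antibody. Protein A binds rabbit IgG well and mouse IgG1, such as M2, more weakly. With 5 µg overnight, I would expect that to cost yield rather than erase enrichment, although I would choose protein G if the antibody is M2.

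I expect CAV1 and EZH2 to show higher percent input with doxycycline, roughly severalfold over uninduced cells, while AURKB stays near background in both. The amplicons should lie within a few hundred bases of the occupied sites, given the 500 bp fragments. That pattern would report selective promoter occupancy, though it would not distinguish direct DNA binding from tethering through another protein.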